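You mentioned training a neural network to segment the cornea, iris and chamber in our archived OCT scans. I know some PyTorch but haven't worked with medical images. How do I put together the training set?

Start with about 300 slices from 100 or more people, since variety matters more than neighbouring slices.

1. Export de-identified, lossless images without overlays, keeping pixel spacing and dewarping consistent.
2. Split by patient, roughly 70/15/15, so nobody's scans leak into validation or testing.
3. Include narrow angles, lens implants, eyelid shadows and every scanner.
4. Write down boundary rules, especially for the limbus and iris root, then trace in 3D Slicer or CVAT. Give unreadable regions an ignore label. If you start from the scanner's outlines, correct them first, as they can clip the iris root and pupil margin, and the network would copy that.
5. Have a second person trace 30 slices to benchmark human agreement.
6. Train a 2D U-Net in MONAI on the first 50, then correct its predictions to label the rest. Trace the test set from scratch.

Resize masks only with nearest-neighbour interpolation, and check a few overlays before training.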